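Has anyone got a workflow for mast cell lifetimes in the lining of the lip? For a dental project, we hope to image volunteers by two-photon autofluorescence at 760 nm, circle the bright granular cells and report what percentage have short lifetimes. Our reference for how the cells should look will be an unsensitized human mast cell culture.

A quick count of bright cells could overstate your short-lifetime percentage. In living forearm skin, presumed mast cells of that group give well over twice the signal of long-lifetime ones, although cultures like yours make them look like the weaker group. Whether lip tissue behaves like skin isn't established, so measure it first.

Establish safe exposure for mucosa and collect pilot fields, circling faint candidates in collagen gaps too. Get amplitude-weighted mean lifetimes from two-component fits, and see whether the skin groupings, below 800 ps and above 1,000 ps, apply. Then make a photon-count histogram for each group at equal depth and power. Look for a lower tail that meets your selection limit or background.

If you see one, try heavier binning or a more permissive threshold without raising power. There's no assurance that what appears will be mast cells. Elastin, near 1,600 ps, dendritic cells and macrophages are alternatives, so assess size, shape, granularity and lifetime.

Stay with your workflow if both tails are well clear. If not, tune it for the weaker group and give the percentages under both settings.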